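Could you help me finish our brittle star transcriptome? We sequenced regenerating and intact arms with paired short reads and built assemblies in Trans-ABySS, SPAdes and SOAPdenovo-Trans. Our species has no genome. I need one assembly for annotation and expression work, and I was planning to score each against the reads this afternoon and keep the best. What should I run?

Run RSEM-EVAL and TransRate together, holding reads and minimum contig length constant, because picking one largely picks your assembler. RSEM-EVAL favors completeness even with abundant duplicates and misassemblies, despite its size penalty. TransRate favors tidy, accurate assemblies even when fragmented. Reports of opposite rankings are inconsistent, so check yours.

Settle disagreements by measuring intact genes (complete BUSCOs and proteins almost fully covered by one contig) and redundancy (duplicated BUSCOs and uncovered bases). Reject candidates with clearly poor recovery, choose the leanest of the comparably complete ones, and publish both scores.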